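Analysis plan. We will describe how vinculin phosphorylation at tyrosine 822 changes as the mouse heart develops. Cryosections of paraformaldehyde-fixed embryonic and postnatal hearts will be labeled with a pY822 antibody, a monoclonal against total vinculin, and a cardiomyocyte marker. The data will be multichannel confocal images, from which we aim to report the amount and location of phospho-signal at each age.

Whole cardiomyocytes will be the regions of measurement. In these hearts, pY822 appears mainly as cytoplasmic puncta, whereas the monoclonal labels adhesions, so a total-vinculin mask would exclude much of the specific signal. Puncta lacking a partner in the vinculin channel will therefore be retained.

We will establish specificity with age-matched homozygous Y822F hearts, which cannot be phosphorylated at this site, alongside single-stain and no-primary sections. Thresholds will come from the negative controls. The primary outcome will be above-threshold pY822 intensity per cell area, covering both cytoplasm and junctions.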